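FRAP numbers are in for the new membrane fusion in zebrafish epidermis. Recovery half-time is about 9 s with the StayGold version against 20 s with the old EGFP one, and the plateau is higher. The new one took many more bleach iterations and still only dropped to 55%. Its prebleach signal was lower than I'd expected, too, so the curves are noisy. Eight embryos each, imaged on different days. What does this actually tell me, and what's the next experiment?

It doesn't yet show that the new fusion moves faster, because the two bleaches weren't comparable. StayGold resists bleaching, so molecules exchange during your long bleach and distort the starting profile and fitted half-time. A shallow bleach also raises the plateau unless you normalise from zero at the first postbleach frame to one at prebleach, while EGFP fading during acquisition lowers its plateau. Day effects come next, with a real tag effect last.

First, reanalyse with background subtraction, an unbleached reference and that normalisation, treating each embryo as one replicate.

Then image both constructs in sibling embryos in one session, matching stage, temperature and region size. Use full power and aim for a bleach under a second. Add an EGFP group bleached to 55% over the same duration as StayGold, using lower power, and include unbleached movies of both. If EGFP now resembles StayGold, the protocol explains it. If the gap persists across two or three clutches, suspect the fusion.

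The dim signal may reflect lower expression or poorer folding or trafficking, so look for fluorescence inside the cells. Check which variant you have, too, since original StayGold is a dimer and can alter membrane protein behaviour. The monomers, especially E138D and mBaoJin, can be dimmer in embryos than their purified-protein values suggest, so your fusion may be fine. Try more acquisition power to reduce the noise, checking for fading in the unbleached movies.

If you can't bleach it quickly, use monomeric EGFP for FRAP and keep StayGold for long movies.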